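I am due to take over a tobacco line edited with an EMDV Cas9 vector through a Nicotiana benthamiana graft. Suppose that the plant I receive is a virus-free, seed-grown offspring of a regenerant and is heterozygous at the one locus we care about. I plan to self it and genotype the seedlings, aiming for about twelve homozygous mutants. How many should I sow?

I remember that EMDV work needs a doubled allowance, but that belongs to the step from infected leaves to cultured shoots, where edited plants appear at about half the leaf indel frequency. This plant inherited its edit through seed, so it is already past that step, and I will regenerate nothing. Whatever lies behind the loss in culture, ordinary Mendelian segregation applies here, and a quarter of the seedlings should be homozygous mutants. Twelve on average takes 12 × 4 = 48 seedlings. I'll sow 48, with the usual spares for chance and germination.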